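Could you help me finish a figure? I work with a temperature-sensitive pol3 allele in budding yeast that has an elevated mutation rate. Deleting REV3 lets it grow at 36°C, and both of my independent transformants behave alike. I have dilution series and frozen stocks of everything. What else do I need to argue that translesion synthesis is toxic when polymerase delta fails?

Measure Pol3 at 36°C in those two transformants. Grow them at permissive temperature beside the wild type and the pol3 parent, shift until the parent loses its Pol3, and run a western with a loading control.

If the transformants retain more than the parent, describe the rescue as accompanied by restored Pol3 and leave toxicity out. A poorly growing mutator both produces and selects suppressors, so each transformant could have recovered the protein separately. A third would face the same pressure.

After the western, proceed in this order:

1. Delete REV7 to see whether another polymerase zeta subunit gives the same rescue.
2. Obtain new doubles from tetrads, and blot any unusually vigorous ones.
3. Backcross your originals, reintroduce REV3, and sequence pol3. Don't claim a suppressor before this, because the deletion could affect abundance itself.

Make your argument if Pol3 stays scarce, rev7 agrees, and rescue segregates with rev3 and is undone by adding the gene back. Should the parent's protein prove stable when hot, depend on these genetic tests.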